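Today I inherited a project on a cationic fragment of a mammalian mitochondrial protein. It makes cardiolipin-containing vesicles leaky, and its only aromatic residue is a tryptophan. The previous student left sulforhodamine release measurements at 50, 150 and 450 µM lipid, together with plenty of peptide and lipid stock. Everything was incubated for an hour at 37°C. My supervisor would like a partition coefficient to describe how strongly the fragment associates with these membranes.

What does this number require? K = xW/F, where W is 55.3 M water, F is free peptide, and x = (P − F)/L for total peptide P and lipid L. So the unknown is F, which nobody has measured.

I could extrapolate equal-release doses to zero lipid, but that gives only an apparent K, potentially several times the spectroscopic value however straight the plot. How widely that happens is uncertain, so I will compare both.

The tryptophan can give me F if its emission moves on binding. I need unloaded vesicles under the old incubation conditions, stirred, excited at 280 nm and corrected with lipid-only blanks. First I fit one log-normal curve to a known peptide solution. Then I fit two to every sample spectrum, freezing the free curve's peak position and width while leaving the bound curve adjustable. Free amplitude over reference amplitude, multiplied by reference concentration, gives F.

I should see bound emission around 330–335 nm and F between zero and P. Dynamic light scattering will reveal any clumping.

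My supervisor will get a table to interpolate, since K need not be constant, or even monotonic, in either concentration.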